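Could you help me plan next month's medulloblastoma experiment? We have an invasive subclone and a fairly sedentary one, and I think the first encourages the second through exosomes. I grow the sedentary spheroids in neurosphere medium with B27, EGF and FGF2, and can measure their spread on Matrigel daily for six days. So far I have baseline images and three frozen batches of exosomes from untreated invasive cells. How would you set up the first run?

The spread you measure comes from cells already stimulated by growth factors and their own exosomes, so extra exosomes may show nothing even if active. Build in a rescue test now. Find a GW4869 dose that reduces vesicle release per cell without harming six-day viability. Cross inhibitor or matched DMSO with donor exosomes or liposomes, giving 10 µg/mL exosomal protein at plating and every 48 hours. Keep the inhibitor present, and chiefly compare exosomes against liposomes in inhibited spheroids. Greater spread there shows support for migration when their own supply is reduced.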